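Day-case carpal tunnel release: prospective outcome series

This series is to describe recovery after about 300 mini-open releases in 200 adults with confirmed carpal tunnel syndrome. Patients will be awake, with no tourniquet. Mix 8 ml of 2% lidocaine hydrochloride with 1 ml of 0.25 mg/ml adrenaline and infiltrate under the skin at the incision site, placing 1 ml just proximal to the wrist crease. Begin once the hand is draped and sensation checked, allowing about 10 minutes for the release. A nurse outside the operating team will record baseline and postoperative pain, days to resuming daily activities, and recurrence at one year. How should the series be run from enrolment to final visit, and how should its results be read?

Run it as a consecutive series with fixed follow-up, and read it as a description of recovery after this procedure. Obtain consent and record baseline pain, symptom severity and occupation. Log each hand's anaesthetic dose, supplementary injections and complications. Have the nurse assess pain on day one, at two weeks and at three months, collect activity diaries, and assess predefined recurrence at one year, separately from symptoms that never resolved.

The adrenaline is stronger than usual, at about 1:36,000, but the whole syringe holds only 0.25 mg, as much as 25 ml of the usual 1:100,000 solution. With 160 mg of lidocaine, this is within ordinary adult limits for one hand, given routine cardiovascular screening. Numbness will comfortably outlast the release.

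Report pain changes, median days to activity and recurrence with confidence intervals, along with losses to follow-up. About 100 patients contribute two hands, so account for clustering by patient and report bilateral recovery separately. Without a comparison group, the results can guide patient counselling but cannot establish superiority over another technique.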